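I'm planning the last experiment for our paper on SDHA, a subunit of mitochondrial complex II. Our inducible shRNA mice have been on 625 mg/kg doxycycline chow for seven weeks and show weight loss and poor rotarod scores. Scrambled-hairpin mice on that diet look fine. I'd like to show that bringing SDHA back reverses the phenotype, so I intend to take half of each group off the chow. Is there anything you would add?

Add an arm that regains SDHA while still eating that chow. Doxycycline impairs mitochondrial translation, and SDHA-deficient mice may tolerate it worse than your scrambled controls. They could improve off the drug even with little protein returning.

1. Put a recoded, hairpin-resistant Sdha cDNA into an AAV that reaches the affected tissues. Pilot doses to approach normal expression without overloading the heart.
2. Randomize impaired mice, balanced for rotarod score, to this or empty vector, with doxycycline unchanged. Base your claim on that contrast.
3. Run withdrawal, medicated scrambled controls, uninduced transgenics and vector-treated healthy mice alongside.
4. Follow weight and coordination for about twelve weeks. Assess neural, cardiac and muscle SDHA, complex II activity and neuron counts initially, during early recovery and at completion.

A vector benefit supports your claim. Recovery confined to withdrawal suggests a drug contribution, but first examine delivery, overexpression toxicity and existing neuron loss.

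This concern has slim support, and other labs' experience varies. Check it by dosing mice made SDHA-deficient without doxycycline.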